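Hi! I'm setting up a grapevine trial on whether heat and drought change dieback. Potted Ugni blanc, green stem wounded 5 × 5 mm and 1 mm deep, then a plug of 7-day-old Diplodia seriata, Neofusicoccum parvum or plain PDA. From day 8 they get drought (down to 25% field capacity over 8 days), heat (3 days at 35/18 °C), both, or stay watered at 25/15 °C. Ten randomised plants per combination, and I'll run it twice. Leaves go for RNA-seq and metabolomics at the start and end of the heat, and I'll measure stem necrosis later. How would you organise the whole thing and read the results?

Three inocula crossed with four climates give twelve combinations and 120 plants per run. Heat should fall at the same time in both heated groups, conveniently the last three days of drying, with all groups sampled together at the same hour.

Failed inoculation would distort comparisons if it were common or differed by climate. However, both fungi readily colonise wounded green stems from fresh plugs, and they have a week to establish before stress begins. Three days peaking at 35 °C with cool nights may slow growth but are unlikely to kill mycelium within the stem, and both tolerate drought-stressed hosts. Lesions exceeding those of PDA controls, with re-isolation at harvest, provide adequate confirmation.

The trial can proceed as planned, with pots weighed daily to hold the drought target and chambers swapped between runs. Necrosis should be measured on one common date and analysed by inoculum, drought, heat and their interactions, with run as a block. Stress worsens dieback if it widens the gap between infected plants and their matching PDA controls, while a three-way interaction indicates non-additive effects of the combined stresses. The same contrasts, with sampling time added, apply to the leaf data, which describe systemic host responses rather than events within the lesion.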